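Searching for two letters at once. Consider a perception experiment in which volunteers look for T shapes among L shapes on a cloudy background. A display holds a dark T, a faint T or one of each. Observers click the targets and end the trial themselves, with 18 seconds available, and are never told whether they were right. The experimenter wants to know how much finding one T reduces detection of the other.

Accuracy on single-target trials depends on how willing observers are to give up with nothing. If assured of a target, they persist until the first find but owe no such effort to a second. Single-target accuracy therefore climbs while dual-target accuracy stays about level, and the apparent deficit can double or more. That magnitude rests on limited evidence.

Tell observers, therefore, that "zero, one or two Ts may appear," and accept trials ended without a click. Some empty displays keep the statement truthful. Derive two single-target displays from every dual display by turning either T into an L, and distribute the versions across blocks. For each observer, calculate:

Subsequent search miss effect = P(dark hit alone) × P(faint hit alone) − P(both hit).

In a pilot, compare total search times for single-target misses and hits, scoring timeouts as 18 seconds. Misses crowded near the deadline suggest an inflated baseline. Publish the wording and both accuracy components. Retain a guarantee only when the task being modelled has one, and confine your conclusions to that task.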